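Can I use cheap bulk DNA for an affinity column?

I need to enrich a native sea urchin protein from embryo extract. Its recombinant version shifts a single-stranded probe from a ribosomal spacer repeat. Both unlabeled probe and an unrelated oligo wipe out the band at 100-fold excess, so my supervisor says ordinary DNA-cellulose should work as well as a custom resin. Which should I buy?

**Accepted answer**

Measure the recombinant protein's affinity for each repeat strand, the duplex and matched scrambles before buying either. A strong preference would let a custom resin separate it from general DNA binders, and your gel leaves that possibility open. Sheer quantity allows a poor competitor to win: one binding tenfold more weakly can remove around 90% of the shift at your dose. The opposite strand, which might make the best resin, hasn't been tried at all.

Keep length and composition equal between repeats and scrambles, and try several repeat counts at fixed length, since one may be insufficient. Immobilize the DNAs at equal, low density for surface plasmon resonance and titrate protein across each dissociation constant, Kd. Obtain apparent values from equilibrium responses with R = Rmax × P/(Kd + P), where P is protein concentration. Make sure any tag alone gives no signal.

If one DNA stands out, confirm it in a gel shift with subsaturating protein and graded competitor, because surfaces and buffers can alter binding. Then couple that DNA. If the affinities are similar, go with your supervisor's suggestion.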